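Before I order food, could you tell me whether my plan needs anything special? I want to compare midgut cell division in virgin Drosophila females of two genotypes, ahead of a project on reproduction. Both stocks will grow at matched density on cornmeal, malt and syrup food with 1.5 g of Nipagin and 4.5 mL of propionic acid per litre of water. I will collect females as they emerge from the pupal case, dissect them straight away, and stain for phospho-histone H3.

Order the standard food. The situation that calls for more care is one in which adult virgins are housed for days before their guts are examined. On one facility's food made to your recipe, vials holding virgin females repeatedly develop a mucous film. That film is thought to raise gut cell renewal, and so could distort a comparison with mated females.

Your females go directly from emergence to the dissecting dish. They never live in a vial of virgin adults, so whatever produces the film during that holding period has no opportunity to affect these counts. Changing the preservative would give you a different larval diet with no problem to solve.

Rear the two genotypes side by side at the density you have chosen, using several independent cultures of each. Dissect the females as they emerge, fix and stain both genotypes in the same way, and count positive cells on coded slides. Then compare the genotypes with cultures as your replicates, using the usual recipe throughout.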